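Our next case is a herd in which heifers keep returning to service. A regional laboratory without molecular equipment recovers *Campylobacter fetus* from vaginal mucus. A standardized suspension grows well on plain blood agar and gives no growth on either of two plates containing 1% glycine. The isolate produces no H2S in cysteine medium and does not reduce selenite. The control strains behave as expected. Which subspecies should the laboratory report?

Before you answer, recall when a single glycine plate misleads us. Subsp. *venerealis* can withstand as much as 1.1%, so colonies at 1% could belong to either subspecies. When you see those colonies, you need several concentrations, and you need growth above 1.1% before you say subsp. *fetus*.

Now look at what this isolate did. It failed to grow at 1%. There is no positive result here to overinterpret, and stronger plates would only inhibit an organism that is already inhibited. The plain agar tells you that the inoculum was alive, and the controls tell you that the medium worked.

So take the conventional reading, which is subsp. *venerealis*. The two negative reactions agree, and they indicate the classical form, since biovar intermedius would produce H2S and reduce selenite.

You report presumptive classical *C. fetus* subsp. *venerealis* and state that you tested 0 and 1% glycine. Then you refer the isolate for genetic confirmation and follow local notification rules, as you would for any suspected bovine genital campylobacteriosis.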